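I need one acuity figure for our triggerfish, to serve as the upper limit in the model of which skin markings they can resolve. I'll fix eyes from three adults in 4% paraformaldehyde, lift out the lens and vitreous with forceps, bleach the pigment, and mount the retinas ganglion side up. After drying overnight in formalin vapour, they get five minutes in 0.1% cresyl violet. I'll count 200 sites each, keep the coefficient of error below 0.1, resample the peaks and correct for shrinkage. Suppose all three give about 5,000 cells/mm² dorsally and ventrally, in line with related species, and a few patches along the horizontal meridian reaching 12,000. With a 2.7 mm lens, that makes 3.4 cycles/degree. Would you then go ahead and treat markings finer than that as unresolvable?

Your conversion looks right, assuming a typical focal length of 2.55 lens radii, so the question is whether 12,000 is really the peak. For an upper limit, the damaging error is missing cells. Cresyl violet also stains displaced amacrine cells and glia, but including those raises the estimate and leaves your ceiling safe. Shrinkage is corrected, and optical blur would only lower what the fish can resolve.

What you count, though, is cells that took up dye and can be distinguished from above. Forceps can leave vitreous on the inner surface, and once dried down it could impede a five-minute stain. Drying also flattens the tissue, so where ganglion cells are stacked several deep, the lower ones may be hidden. Either would make a crowded region look ordinary, and stacking would be worst exactly where you need the number.

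Would your checks reveal that? A low coefficient of error measures sampling precision, and resampling the peaks revisits the same stained surface. Three fish prepared alike can share a bias. Agreement with related species at 5,000 supports the dorsal and ventral counts, where the layer is probably thin, but says little about the meridian. There, a few separate patches give me pause, because a horizontal specialisation is usually a fairly continuous streak. They could be real local peaks, or they could be the visible parts of a denser band. Since acuity scales with the square root of density, a true peak twice as high would give 4.8 cycles/degree, and your model would discard markings the fish might see.

So I would not use 3.4 as the cutoff yet. I am confident it is unverified as a ceiling, although the undercount is only a risk. First cut transverse sections across the meridian of an undried eye, through and between the patch positions, and count the full depth of the ganglion cell layer with a nuclear stain and a disector. Use that shrinkage-corrected peak for your figure, keeping 3.4 if it agrees.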